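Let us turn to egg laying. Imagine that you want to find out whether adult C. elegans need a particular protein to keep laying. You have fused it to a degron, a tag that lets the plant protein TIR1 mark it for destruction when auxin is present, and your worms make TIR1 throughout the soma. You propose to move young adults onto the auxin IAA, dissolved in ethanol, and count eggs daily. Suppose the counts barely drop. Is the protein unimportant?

Before answering, you should try a second auxin, K-NAA. The reason comes from larvae with the same body-wide somatic TIR1. There, removing the protein NHR-23 halts development on either compound, but only K-NAA kills some of the animals. With NHR-25 the order reverses: at 4 mM, IAA halts most larvae and K-NAA halts none. So you cannot simply pick the stronger auxin and trust it.

It isn't established that adults show such differences. If they do, your small drop could badly understate how much egg laying depends on the protein.

Take one synchronized batch of adults, then, and divide it four ways. One group gets 4 mM IAA, one the same amount of ethanol alone, one 4 mM K-NAA, and one nothing added. Give all four treatments to worms with TIR1 but no tag as well, because a chemical that suppresses laying by itself would fool you. Count eggs on the same schedule, and compare each auxin with its own control.

If only one gives a strong defect, repeat with new plates and report both. If neither does, confirm depletion in adults at that dose, and examine a null mutant, if it is viable, before dismissing the protein.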